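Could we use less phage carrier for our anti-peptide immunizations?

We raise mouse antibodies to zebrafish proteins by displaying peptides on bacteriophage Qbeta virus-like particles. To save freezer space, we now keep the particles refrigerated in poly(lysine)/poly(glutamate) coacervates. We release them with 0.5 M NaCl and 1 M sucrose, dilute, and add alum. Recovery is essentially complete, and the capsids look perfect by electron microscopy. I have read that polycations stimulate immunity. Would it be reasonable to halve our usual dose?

I would keep the dose and plan for less IgG than your free particles give. Intact capsids do not guarantee an intact response, and even unheated, fully infectious virus can underperform after this procedure. The polypeptides travel into the syringe, where they are more likely to hinder than help. They might cover your displayed peptide or take up space on the alum. Salt and sucrose might affect the alum too.

The evidence is slim, the mechanism is unsettled, and Qbeta is an extrapolation, so check it this way.

First, look for droplets under a light microscope at the concentration you inject. Your release solution can give good recovery without dissolving all the coacervate. Assay both phases, since the droplets may or may not hold particles.

Second, compare how an existing anti-peptide antibody binds released and free particles in solution at equal capsid concentration. A drop points toward masking.

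Third, spin down each alum formulation and compute the bound fraction as 1 − (supernatant antigen / total antigen). Spin a tube without alum too, or sedimenting droplets could pass for adsorption. Less binding with polymers present points toward competition.

Fourth, and most important, run an unheated pilot at matched antigen and alum doses. Use free particles in buffer, free particles in release solution, free particles in release solution with both polypeptides, and particles recovered from coacervate. Neighboring groups isolate vehicle, polymer and encapsulation effects. Include polypeptides alone as a control. If you can repeat without alum, a remaining shortfall suggests that alum is not the whole explanation.

Finally, measure IgG across serum dilutions against never-encapsulated particles and your native target protein. For each, divide the coacervate group's geometric mean titer by the free group's. Accept the storage method only if the lower confidence limit clears your preset margin.

If it fails, consider polymer removal before alum, or shorter or charge-patterned chains. None is a proven fix, so judge each by the antibodies it yields.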